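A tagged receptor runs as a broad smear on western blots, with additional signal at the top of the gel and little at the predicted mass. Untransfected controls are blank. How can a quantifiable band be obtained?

Stop boiling the samples and deglycosylate them with PNGase F. With blank untransfected controls, the signal is almost certainly your receptor. Material at the top is probably aggregate, which membrane proteins readily form on heating, and the smear is most likely variable N-glycosylation.

Solubilize fresh cells or membranes in RIPA or 1% dodecyl maltoside with protease inhibitors for 30 to 60 minutes at 4°C, then clear at 16,000 g for 15 minutes. Denature 10 to 20 µg of protein in 0.5% SDS and 40 mM DTT at 37°C for 20 minutes, skipping the boiling step in the enzyme's instructions. Add reaction buffer and NP-40 to 1%, since SDS alone inhibits PNGase F, and digest for one to two hours at 37°C. Add sample buffer and load without further heating.

On the first gel, compare boiled and 37°C samples, each with and without enzyme. Gentle heating should reduce the signal at the top, and digestion should collapse the smear. The band may run somewhat below the predicted mass, which is common for hydrophobic proteins.

If aggregate persists, transfect three to ten times less DNA, since overexpression produces misfolded receptor, and try 4 to 6 M urea in the sample buffer. If the smear persists, digest overnight alongside a control glycoprotein, then try neuraminidase plus O-glycosidase for O-linked sugars. Ubiquitination is the next candidate, testable by immunoprecipitating the receptor and blotting for ubiquitin.

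For quantification, run a twofold dilution series to find the linear range and normalize to a total protein stain. If the band never sharpens, integrating the whole smear with identical boundaries across lanes is legitimate, provided little remains in the wells. A dot blot is another option for total receptor.

Keep an undigested lane if trafficking matters, because PNGase F merges mature and immature forms. For surface expression, use intact-cell ELISA or flow cytometry against an extracellular tag.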